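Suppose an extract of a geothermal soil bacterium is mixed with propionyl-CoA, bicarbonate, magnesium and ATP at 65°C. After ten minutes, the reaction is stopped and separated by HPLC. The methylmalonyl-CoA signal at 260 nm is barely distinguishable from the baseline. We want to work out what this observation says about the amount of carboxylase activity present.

Dividing the peak by ten minutes would mistake surviving product for total product, and could make an active enzyme seem absent.

Let the thioester P form at constant rate v and hydrolyze with rate constant k. Then dP/dt = v − kP, giving P = (v/k)(1 − exp(−kt)). Since vt was made, the visible fraction is (1 − exp(−kt))/(kt). For a hypothetical half-life of 30 seconds, that is about 7% at ten minutes. Your own k must be estimated from the decay of authentic thioester added to extract at 65°C.

The remainder, vt − P, is free methylmalonate. Thus the thioester plateaus while its acid keeps accumulating, without any downstream enzyme taking part. The acid is what we should measure first.

Carboxylation adds one bicarbonate carbon, so supplying NaH¹³CO₃ makes new methylmalonate one mass unit heavier. Collect samples at 0, 5 and 10 minutes, dry them without hot acid, derivatize with MTBSTFA, and identify the GC-MS peak using methylmalonate and succinate standards. Allowing for natural isotopes, the labeled signal is approximately I(290) − 0.24 × I(289), where I is ion intensity. Growth in this signal that depends on ATP and propionyl-CoA demonstrates activity qualitatively.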